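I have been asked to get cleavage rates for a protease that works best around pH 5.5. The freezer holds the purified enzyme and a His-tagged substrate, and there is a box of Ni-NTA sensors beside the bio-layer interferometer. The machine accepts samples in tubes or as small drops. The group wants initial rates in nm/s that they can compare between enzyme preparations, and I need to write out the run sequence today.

The pairing of nickel capture with pH 5.5 is what catches my eye. The tag will be loosely held, so a 250 µL tube will drain away substrate and I would count that as proteolysis. A 4 µL drop should show practically no net loss, perhaps because the protein reattaches. I will clear excess substrate with a minute in a tube, settle the sensor for half a minute in a buffer drop, then measure the initial slope in an enzyme drop. I expect a flat baseline, but the evidence is slim, so I will check an enzyme-free drop for the full duration.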